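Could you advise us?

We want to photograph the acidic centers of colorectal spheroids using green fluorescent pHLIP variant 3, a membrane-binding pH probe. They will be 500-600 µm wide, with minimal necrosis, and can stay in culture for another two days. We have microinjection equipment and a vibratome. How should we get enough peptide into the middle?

Reply:

You're treating difficult access as though it must mean weak labeling. If a target keeps what reaches it, time can make up for a poor supply.

Your target is the acidic center, where the peptide inserts into membranes. Slicing or puncturing the spheroids to help it in could disturb the very gradient you want to see.

Leave them intact and add 2 µM to the medium for 24 hours. Expect a moderate nonspecific rim, a trough at roughly 50-100 µm and a much brighter core, probably because inserted peptide accumulates. Treat parallel spheroids with non-inserting K-pHLIP, which should label only the rim. Wash, fix in 4% paraformaldehyde and cut 5 µm equatorial cryosections. The pattern is established in just one line, so if your cores are dim, vary incubation time and spheroid size to separate poor delivery from weak acidification.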